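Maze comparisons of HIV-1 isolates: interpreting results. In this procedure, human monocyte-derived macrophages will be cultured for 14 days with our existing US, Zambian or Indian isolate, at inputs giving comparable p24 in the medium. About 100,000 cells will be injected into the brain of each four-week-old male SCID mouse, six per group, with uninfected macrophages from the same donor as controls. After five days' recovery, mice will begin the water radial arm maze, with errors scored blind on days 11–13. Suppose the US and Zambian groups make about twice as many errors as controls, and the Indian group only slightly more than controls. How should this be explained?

The first consideration is whether the groups receive comparable exposures. Medium p24 measures virus output, so matched cultures could contain different proportions of infected cells, and harvesting and needle passage could kill more cells from one culture. However, reducing a doubling of errors to almost nothing would probably require a substantial shortfall, perhaps severalfold. With one donor, equal culture time, equal cell numbers and similar output, a modest difference is more likely. Output is also a relevant measure of dose, because the injury comes largely from released viral proteins and inflammatory mediators. Staining brains for human CD68 and p24 would confirm comparable grafts.

The handling steps also have effects of their own. Culture plastic, serum and detachment can activate macrophages, while anaesthesia, the needle track and the foreign cells can disturb the brain. The uninfected controls share all of these, as well as the stress of swimming, so they cannot readily explain why two isolates impair performance and a third barely does. SCID mice also lack the adaptive response that would rapidly reject the cells.

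The likeliest explanation is therefore a real difference between isolates: at comparable virus production, the US and Zambian isolates impair spatial learning and memory more than the Indian one, plausibly through greater macrophage-driven inflammation and neuronal injury. The Indian isolate is less damaging in this model, although not shown to be harmless. The maze does not identify the viral component responsible, and the conclusion applies to these three isolates rather than to each country's viruses generally.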